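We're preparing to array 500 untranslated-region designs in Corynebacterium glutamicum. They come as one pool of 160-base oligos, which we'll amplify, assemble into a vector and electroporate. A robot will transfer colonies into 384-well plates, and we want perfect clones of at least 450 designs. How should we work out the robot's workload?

Begin with the fact that everything is captured as a mixture. Sequences entering a shared process equally can leave it very unequally. When plant transposon insertions are mapped by PCR, even the two ends of one insertion can yield vastly different counts, probably because of local sequence. If assembly and transformation treat your designs that unevenly, a workload based on the input will miss 450.

Equal length and a balanced amplicon don't prevent severe cloning skew, whose cause is unresolved. Your host needs its own measurement. Sequence plasmids, with minimal amplification, from scraped plates holding far more colonies than the robot will handle. Forecast from those frequencies, discounting imperfect and unreadable picks, and give the robot reserved plates from that transformation. If the forecast plateaus under 450, reclone or remake the missing designs, because longer runs will mostly collect duplicates.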